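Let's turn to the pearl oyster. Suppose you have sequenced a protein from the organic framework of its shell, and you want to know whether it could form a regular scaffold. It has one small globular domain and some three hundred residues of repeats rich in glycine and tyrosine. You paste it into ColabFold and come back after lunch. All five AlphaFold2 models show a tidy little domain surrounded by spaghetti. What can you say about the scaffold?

You can say very little until you count the sequences aligned at each residue. The default search, MMseqs2, can leave repeats nearly empty, and that alone can give you spaghetti five times over. If you find that gap, search the unmasked sequence with Jackhmmer, which may recover hundreds of times more matches. Confirm that the repeats gained depth, and predict again. Should one fold keep appearing, you have a candidate that depends on the alignment. The evidence for this remedy is slim, and some repeats really are disordered, so test your candidate by diffraction or NMR.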